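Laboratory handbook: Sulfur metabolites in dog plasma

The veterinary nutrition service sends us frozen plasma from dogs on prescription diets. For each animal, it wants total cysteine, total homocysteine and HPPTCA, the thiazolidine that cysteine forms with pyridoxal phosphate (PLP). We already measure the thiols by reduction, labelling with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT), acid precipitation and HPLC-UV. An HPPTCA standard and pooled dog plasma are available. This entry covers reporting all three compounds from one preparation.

Leave acidified preparations for five hours at room temperature before injection. Prompt injection measures the thiols but misses most of the HPPTCA.

1. Spike pooled dog plasma with 1–100 µM HPPTCA and process these calibrators like the samples. Unlabelled stock is unstable, so keep it dark at 4 °C for no more than four hours.
2. Combine 50 µL plasma, 50 µL of 0.2 M phosphate (pH 7.4) and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes to reduce disulfides.
3. Add 10 µL of 0.1 M CMQT and allow five minutes. This labels free thiols, but HPPTCA's sulfur remains inside its ring.
4. **Add 10 µL of 3 M perchloric acid and leave at room temperature for five hours.** Acid probably opens the ring, letting leftover CMQT slowly form a separate, stable derivative. Do not chill, neutralize or remove the reagent, because the reaction is unfinished. Cysteine's peak hardly moves, so it cannot show when HPPTCA is ready.
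5. Spin at 12,000 × g for ten minutes at 4 °C to remove protein. Supernatants can wait at room temperature, because the finished signal lasts at least 48 hours.
6. Run on C18 with 0.1 M trichloroacetic acid (pH 1.7) and 11–40% acetonitrile over eight minutes, reading at 355 nm. HPPTCA precedes the thiols.
7. Calibrate by peak height, subtracting the pool's own signal. Check for matrix effects using percentage recovery, 100 × (spiked result − unspiked result) / added concentration.
8. Check identity. Cysteine, cystine and PLP alone should give nothing at HPPTCA's position. Pretreating plasma ultrafiltrate with sodium hydroxide should abolish the peak and increase cysteine.

These timings come from a single laboratory. Before the first canine batch, inject one preparation hourly and again the next day, then keep all injections on its plateau. Recheck whenever temperature, acidity or CMQT excess changes.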